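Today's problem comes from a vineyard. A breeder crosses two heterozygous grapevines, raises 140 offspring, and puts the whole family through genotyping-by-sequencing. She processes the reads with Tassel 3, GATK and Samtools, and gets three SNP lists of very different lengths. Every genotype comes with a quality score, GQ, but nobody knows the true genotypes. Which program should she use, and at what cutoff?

You might compare the segregating markers that all three found. But think about where a program that overcalls heterozygotes does its damage. Most sequenced positions are identical throughout the family, and a few false heterozygotes make any of them a SNP. Your comparison has just discarded those positions. Strict filtering is no guarantee either: Tassel 3 at GQ 99 can give tens of times more spurious SNPs than GATK at 20. That figure rests on thin evidence and old software, so she should measure her own.

She keeps every site called in about 80% of the vines or more. With n vines called, heterozygosity is heterozygotes over n, and minor allele frequency is minor copies over 2n.

Heterozygosity under 0.2 means AA×AA, so every call with the minor allele is wrong. Over 0.8 means AA×aa, so homozygous offspring and heterozygous parents are wrong. Between them lie the mappable sites. There, a frequency up to 0.37 means AA×Aa, and she counts minor homozygotes and inconsistent parents. A higher frequency means Aa×Aa, and she counts homozygous parents.

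She repeats this across cutoffs, plots monomorphic and mappable errors separately against the number of mappable calls, and chooses at matched yield.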